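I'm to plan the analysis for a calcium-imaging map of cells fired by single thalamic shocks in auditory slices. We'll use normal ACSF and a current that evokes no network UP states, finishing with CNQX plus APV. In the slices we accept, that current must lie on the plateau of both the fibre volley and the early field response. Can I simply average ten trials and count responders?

Antidromic spikes are the obvious worry, but the final blockers will identify those cells. What gives me pause is judging every cell at one strength, since an input held low makes higher-threshold responders look inert. In these slices, avoiding UP states often means giving up the drive that direct targets need.

But that requires there to be some drive left to give. Our volley and early response will already be saturated, so more current would recruit no appreciable extra thalamic input. Nothing is being sacrificed to keep the network quiet.

I'll keep the ordinary bath and analysis: average the ten trials, count cells exceeding three baseline standard deviations over about 130 ms, and remove those that persist in the blockers.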